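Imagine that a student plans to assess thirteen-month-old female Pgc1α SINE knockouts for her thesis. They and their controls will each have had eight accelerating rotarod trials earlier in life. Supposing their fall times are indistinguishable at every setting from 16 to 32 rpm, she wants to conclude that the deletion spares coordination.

Add a reversing-rod test before drawing that conclusion.

1. How should she run it? Each mouse gets two trials at 10 rpm, lasting up to 5 minutes apiece, with rotation reversed about every 15 seconds.

2. Why aren't the fixed speeds enough? Experienced knockouts of this line equal similarly practised controls at every speed, yet show impairment on the unfamiliar reversing task.

3. What belongs in the thesis? She should report both outcomes with the eight earlier trials, and reserve "normal coordination" for mice that also pass the new test.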